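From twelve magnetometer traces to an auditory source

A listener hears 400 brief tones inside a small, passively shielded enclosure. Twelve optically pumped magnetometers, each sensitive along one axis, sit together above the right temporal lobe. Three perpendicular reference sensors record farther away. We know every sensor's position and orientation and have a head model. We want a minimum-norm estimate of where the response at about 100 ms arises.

Each sensor measures the field along its unit orientation. A distant disturbance produces almost the same field vector b throughout the cluster, so stacking the orientations into an n × 3 matrix N gives

y = Ls + Nb + e,

where L is the lead field, s is cortical activity and e is other noise.

First notch out the mains, band-pass filter, remove bad channels so that their noise cannot spread, and regress out the references. It is natural to stop there, but the references sample the field elsewhere, and the remaining b can still dwarf the response.

The least-squares estimate of b is pinv(N)y. Subtracting its contribution amounts to multiplying by M = I − N pinv(N). Since MN = 0,

My = MLs + Me.

This is first-order homogeneous field correction. The equation shows that the lead field must become ML. Because three dimensions are gone, epoch the corrected data, estimate covariances and invert at rank n − 3. Second order would leave only four of twelve dimensions.

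Now consider a source with lead field l. It retains a fraction a = ‖Ml‖/‖l‖ of its amplitude, perhaps only half, because brain fields look partly uniform over a small patch. If baseline noise retains a fraction r, the signal-to-noise ratio (SNR) changes by roughly a/r. Thus a alone cannot settle the choice. When Nb dominates, r is small and correction wins despite the shrunken response. With weak interference, or nearly parallel sensors over one field lobe, it can lose.

The algebra does not establish which case applies, so start with correction and rerun without it on the same channels and trials. At sensors and sources, calculate SNR = |peak mean − baseline mean| / baseline standard deviation. Retain correction if SNR rises across listeners and the maximum lies near auditory cortex, ideally reporting SNR from separate trials. Lastly, map the lead-field norms and distrust maxima where these are small.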